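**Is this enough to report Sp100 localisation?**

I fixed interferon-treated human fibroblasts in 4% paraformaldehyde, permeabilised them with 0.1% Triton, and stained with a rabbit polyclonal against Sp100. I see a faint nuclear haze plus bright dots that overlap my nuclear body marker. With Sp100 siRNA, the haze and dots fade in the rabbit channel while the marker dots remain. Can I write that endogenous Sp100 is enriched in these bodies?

**Best answer**

A rushed report can mistake unstained bodies for bodies lacking the protein, since an antibody that works elsewhere in the cell may fail inside them. Claims of absence therefore call for testing that antibody on bodies holding a fluorescent version of its target.

Your bodies do stain, however, and knockdown removes the signal while leaving the structures visible. You have specific detection in the right place and need no fusion construct. Measure background-corrected intensity in the marker-defined dots relative to the surrounding nucleoplasm, show the siRNA images alongside, and report the enrichment.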